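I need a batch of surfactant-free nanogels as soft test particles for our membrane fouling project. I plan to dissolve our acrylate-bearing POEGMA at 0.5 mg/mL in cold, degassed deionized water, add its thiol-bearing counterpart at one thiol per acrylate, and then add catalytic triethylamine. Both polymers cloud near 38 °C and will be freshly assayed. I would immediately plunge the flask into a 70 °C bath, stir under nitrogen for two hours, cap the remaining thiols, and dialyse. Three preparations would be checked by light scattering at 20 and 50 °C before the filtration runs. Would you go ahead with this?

Your method depends on the chains collapsing into small particles before much crosslinking occurs. Adding triethylamine before heating gives the reaction a head start, but at 0.5 mg/mL in cold water, with immediate transfer to the bath, I would expect little coupling and no bulk gel. Because both polymers cloud at about the same temperature, they should collapse together, concentrating thiols and acrylates in the same globules.

Aggregation without surfactant is a possible risk, although low concentration, very little salt and rapid heating well past the cloud point all favour small, persistent particles. I cannot predict their diameter closely, but your three preparations will show whether it is reproducible. Thiol oxidation and mismatched stoichiometry are already addressed by fresh assays, degassing and nitrogen, and capping should prevent later disulfide bridging. Warm base could hydrolyse a few esters and leave some charge, but catalytic amine for two hours is unlikely to dismantle the network.

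The light scattering could mislead if you measured only at 50 °C, where even uncrosslinked polymer forms convincing particles. Your 20 °C measurement resolves that, since unlinked globules should redissolve while true nanogels persist and swell. Water is also nearly twice as viscous at the lower temperature, which could imitate swelling, but the instrument's normal temperature setting for water accounts for it. Dialysis may leave some free polymer that could contribute to fouling, though balanced groups reacting within concentrated globules should keep that fraction modest, provided each chain carries several.

Yes, I would go ahead as written. If the three preparations give similar, single populations that are swollen at 20 °C and smaller at 50 °C, take them on to the filtration runs.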